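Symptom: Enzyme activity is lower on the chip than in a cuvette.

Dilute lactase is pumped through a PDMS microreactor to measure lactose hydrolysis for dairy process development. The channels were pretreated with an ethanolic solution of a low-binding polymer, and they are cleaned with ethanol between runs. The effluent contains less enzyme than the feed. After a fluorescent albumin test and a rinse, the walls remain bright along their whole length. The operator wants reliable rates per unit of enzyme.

The usual response is to apply another coat from ethanol, but PDMS treated this way can take up protein much as bare PDMS does. Ethanol barely penetrates the rubber, so the deposit probably has little to secure it. A solvent rich in chloroform swells the surface and is believed to leave the chains entangled there as it evaporates.

**Remedy**

1. Take a fresh, fully plasma-bonded reactor and remove any acrylic or polystyrene fittings, which chloroform damages.
2. Under a fume hood, make up Lipidure-CM5206 at **0.5 wt% in 1:9 (v/v) absolute ethanol/chloroform**. This solvent change is the essential correction. For 3 mL plus 27 mL (42.6 g), use 214 mg. For other batches, multiply the solvent mass by 0.005/0.995.
3. Establish the exposure on a reject device. Start short, and inspect for bulging or separated layers.
4. Introduce and withdraw the solution through glass and PTFE only.
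5. Let the reactor vent, then apply vacuum until its mass levels off and its dimensions are restored. Residual solvent could damage the enzyme.
6. Sterilise it and wash it through with reaction buffer.

**Confirmation**

Set up three matching channels, leaving one untreated, coating one from ethanol and coating one as above. Feed each about 0.2 mg/mL FITC-BSA for three hours, at 5 µL/min if the section is 1 mm by 200 µm. Flush with water and image confocally without altering the settings. Subtract the background from every reading, then divide each coated value by the untreated value. Expect the ethanol coat to score near one and the new coat noticeably lower.

**Cautions**

The protection should last through several ethanol cleanings and heat sterilisations, but recheck it after your own cycles. Evidence covers only this polymer grade with albumin, and the solvent ratio may not be optimal. Confirm lactase recovery at its working concentration before reporting rates.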